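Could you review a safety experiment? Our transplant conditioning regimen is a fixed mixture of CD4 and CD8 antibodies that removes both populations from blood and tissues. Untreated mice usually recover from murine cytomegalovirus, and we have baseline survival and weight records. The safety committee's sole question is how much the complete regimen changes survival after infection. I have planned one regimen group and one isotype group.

Go ahead with your two groups. Separate CD4 and CD8 depletions become necessary when a combined treatment is used to decide whether either subset matters. In that setting, an unbalanced response can be more harmful than none, so normal survival after losing both can conceal subset effects. That pattern appears in some circumstances and not others, and anyone asking about subsets should check it with four groups. Your committee wants the net effect of a fixed regimen that removes both, which your comparison measures directly.

Agree on the smallest survival difference that would concern the committee, and calculate group sizes from your baseline records. Randomize the mice, run both groups concurrently, and apply the same humane endpoints. Reserve a few animals to verify depletion in the affected organs.

Compare the curves with one log-rank test at 0.05, and report the survival difference with its confidence interval. Daily weights and late tissue virus will show whether survivors recover more slowly. State the conclusion as the effect of the complete regimen.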